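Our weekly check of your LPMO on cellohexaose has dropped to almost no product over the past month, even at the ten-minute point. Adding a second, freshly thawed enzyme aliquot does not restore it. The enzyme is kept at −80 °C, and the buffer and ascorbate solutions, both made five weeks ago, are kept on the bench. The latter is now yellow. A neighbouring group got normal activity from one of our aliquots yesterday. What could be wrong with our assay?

Your ascorbate has almost certainly oxidised, given its age and yellow colour, leaving the LPMO without its reductant. Your neighbours' result shows that the enzyme is fine.

1. Make fresh 100 mM ascorbate in ultrapure water from white powder, keep it on ice away from light, and use it at your usual concentration (typically 1 mM).
2. Repeat the ten-minute assay with old and fresh ascorbate side by side, plus a no-enzyme control.
3. If activity stays low, remake the buffer and check its pH. Then try your neighbours' cellohexaose and run a known product sample to check detection.

From now on, make ascorbate on the day, or freeze single-use aliquots at −80 °C beside the enzyme.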